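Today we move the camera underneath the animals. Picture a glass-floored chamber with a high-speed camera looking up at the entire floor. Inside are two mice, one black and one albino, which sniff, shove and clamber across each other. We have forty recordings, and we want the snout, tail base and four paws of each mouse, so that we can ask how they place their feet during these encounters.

Most of you would see two mice and select multi-animal DeepLabCut. Think about what it faces, though. It finds eight paws in a tangle, must attach each to a body, and must follow those bodies through time. When that fails, paws disappear or change owners. You could label several times as many frames and see little improvement.

But these mice look different, even from below. So choose a single-animal project, and describe one creature with twelve parts: `black_snout`, `albino_snout`, and so on. Connect parts only within each mouse. Label both mice, include many tangles, and add about 200 frames at a time until held-out accuracy flattens. Every paw now gets a prediction with its owner's name attached.

Expect the benefit during contact, and little when they stand apart. A forced answer can also be wrong, so look for sudden jumps. The evidence is modest, which means you should check your own rig. Hand-label fresh encounters, and ask what fraction of all those points each mode gets right, counting missing points as failures.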